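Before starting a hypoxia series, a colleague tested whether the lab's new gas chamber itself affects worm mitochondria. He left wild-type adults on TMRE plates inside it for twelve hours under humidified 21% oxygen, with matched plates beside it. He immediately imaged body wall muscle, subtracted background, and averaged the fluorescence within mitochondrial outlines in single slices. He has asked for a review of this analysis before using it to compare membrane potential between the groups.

Averaging all mitochondrial TMRE fluorescence treats every labeled structure as a reporter of potential. That assumption becomes unsafe after severe hypoxia, when protein aggregates form inside mitochondria and stain as bright puncta, even in wild-type worms. Unless they are removed from the measurement and scored separately, they can make depolarized muscle look healthy.

His chamber, however, delivered 21% oxygen. Both groups were normoxic, a condition in which these puncta are rare. His analysis is appropriate, and he can finish it without a spot detector, as follows.

1. Verify that both groups were imaged with identical settings and that no mitochondrial pixels are saturated. Clipped values would shrink any real difference.
2. Make sure the subtracted background is a constant measured in matched unstained worms, which accounts for the tissue's own fluorescence.
3. Continue to use individual slices in good focus. Maximum projections would overrepresent bright pixels.
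4. View the outlines over the images and check that faint mitochondria are included. This is the most important check here, because losing them could erase a real effect of the chamber. A marker that does not depend on potential gives the best outlines.
5. Reduce each worm to one value from its complete mask. His mean is reasonable, and a median would also serve. Divide by the average for worms kept outside the chamber on the same day.
6. Confirm that FCCP collapses the fluorescence under his staining conditions, then report the group difference and its uncertainty.

He can read the outcome as an ordinary comparison of relative membrane potential. Once he switches the gas supply to near-anoxia, he should inspect those new images for puncta before reusing the analysis.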